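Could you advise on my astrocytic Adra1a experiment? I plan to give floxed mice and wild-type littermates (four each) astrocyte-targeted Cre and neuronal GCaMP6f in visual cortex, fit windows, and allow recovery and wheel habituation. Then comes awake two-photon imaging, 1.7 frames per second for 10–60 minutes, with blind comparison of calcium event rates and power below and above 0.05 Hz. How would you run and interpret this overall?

I'd run it as planned, and read a consistent genotype difference as an effect of the targeted Adra1a deletion on local neuronal calcium activity. Giving both groups Cre and GCaMP6f balances the viral and surgical effects.

My first thought is whether 1.7 frames per second is fast enough. That is a frame every 0.59 seconds, and GCaMP6f transients decay over roughly half a second, so you'll miss some isolated spikes and merge closely spaced events. But bursts and sustained activity will register, and both genotypes are sampled identically. Your 0.05 Hz boundary corresponds to a 20-second cycle, well below the 0.85 Hz Nyquist limit. Faster signal is already damped by the indicator, and what aliases should spread fairly thinly across the spectrum. It would take a strong, genotype-specific rhythm folding into that narrow slow band to mislead you, which is unlikely. I'd keep the frame rate.

In practice, allow roughly three to four weeks for expression and recovery, match imaging depth, and analyse equal-length segments with identical motion correction, neuropil subtraction and event thresholds. Compare running and rest separately, and confirm astrocytic targeting and deletion afterwards. Treat the mouse as the replicate, bearing in mind that four per group will reveal only large effects.

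More events in floxed mice would suggest that astrocytic Adra1a normally restrains activity, and fewer that it supports it. A changed power ratio would mean it shapes the balance of slow and faster fluctuations.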